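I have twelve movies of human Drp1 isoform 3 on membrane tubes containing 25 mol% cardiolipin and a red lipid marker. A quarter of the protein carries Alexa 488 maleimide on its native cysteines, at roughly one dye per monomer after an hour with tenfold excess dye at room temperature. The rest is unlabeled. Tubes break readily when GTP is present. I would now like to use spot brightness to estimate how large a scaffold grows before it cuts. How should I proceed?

Three quarters of your protein is unlabeled, and it could account for every cut. Your labeling conditions essentially eliminate lipid-stimulated GTPase activity and can impair binding, so brightness may underreport working scaffolds. Labs have had mixed results, so test your labeled stock by itself.

Use malachite green to measure phosphate release from 1 µM probe with 1 mM GTP at 37 °C, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Compare absolute rates with wild type, and reject the probe if the rate with liposomes divided by the rate without is near one. Also incubate it alone with tubes for ten minutes, wash, and confirm binding.

If it fails, put replacements through both tests. BODIPY-FL iodoacetamide can spare stimulation but may cause aggregation. GFP harms Drp1 at either terminus, with no consensus on the better one, although 0.5 µM C-terminal monomeric EGFP fusion with 0.5 µM unlabeled protein is a workable choice. Before sizing scaffolds in new movies, compare cutting with unlabeled Drp1 at matched radii in the red channel.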